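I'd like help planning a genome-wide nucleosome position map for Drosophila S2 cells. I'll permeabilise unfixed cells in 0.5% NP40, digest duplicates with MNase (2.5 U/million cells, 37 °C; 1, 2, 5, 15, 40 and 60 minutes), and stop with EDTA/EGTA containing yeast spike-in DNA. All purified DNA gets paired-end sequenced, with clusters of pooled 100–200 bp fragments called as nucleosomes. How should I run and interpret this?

Let's draw what happens to one nucleosome. MNase cuts its linkers and releases it, then trims and eventually destroys it, so its fragment count rises and falls. Accessible, A/T-rich nucleosomes tend to peak early, while resistant ones peak late. That bias could seriously distort a single digest, but our series from 1 to 60 minutes samples both kinds. It also changes peak heights much more than peak centres, and centres are what we want.

Next we ask whether every protected fragment is a nucleosome. Other complexes can protect 100–200 bp, especially at promoters in light digests. They should be a small minority genome-wide, although an unusual early-only peak would deserve histone ChIP before we named it. Could unfixed nucleosomes slide? To spoil the map, many would have to move by tens of bases. Permeabilisation dilutes the ATP that remodellers need, so this is unlikely, and we can compare early and late centres.

So we can run this as planned. We keep cell numbers equal, include about 1 mM calcium, and stop each digest promptly with excess chelator and an identical amount of yeast DNA, fragmented to a sequenceable size. We check for a ladder progressing to mostly mononucleosomes, prepare libraries without cutting out a band, and keep each time point separately indexed. We then align to a combined fly and yeast reference, pool the 100–200 bp fly fragments, and call positions from their midpoints, aiming for roughly 100 million pairs or more in total.

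We should see depleted regions at active promoters, a +1 nucleosome centred roughly 135 bp downstream of the start site, and arrays spaced at roughly 175–180 bp. Tight midpoint clusters indicate well-positioned nucleosomes, and broad ones indicate variable positions. We use the spike-normalised time courses to describe release and loss at each site, without treating pooled peak height as absolute occupancy.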